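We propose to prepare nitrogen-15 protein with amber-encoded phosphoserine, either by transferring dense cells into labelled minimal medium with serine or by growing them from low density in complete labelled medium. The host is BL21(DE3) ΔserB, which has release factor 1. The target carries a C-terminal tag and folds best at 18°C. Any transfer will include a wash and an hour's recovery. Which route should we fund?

Carry-over of unlabelled nitrogen is the obvious objection, but your wash and recovery cover it.

More interesting is whether abundant product could conceal a failed step, as it can whenever something else completes the job. Gently opened, non-replicating HIV particles keep making DNA without their usual stabiliser, possibly because leftover membrane supports the core. With phosphoserine, the substitute is near-cognate tRNA, which can leave most of a densely expressed batch unphosphorylated.

For that takeover, however, the amber codon must be left without its release factor. Your host has it, so failed incorporation mostly ends the chain, and those fragments lack your purification tag.

I recommend the dense transfer. It is an established economy in such hosts and suits your need for cold expression. Wash, allow the recovery, induce at 18°C and purify through the tag as proposed.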